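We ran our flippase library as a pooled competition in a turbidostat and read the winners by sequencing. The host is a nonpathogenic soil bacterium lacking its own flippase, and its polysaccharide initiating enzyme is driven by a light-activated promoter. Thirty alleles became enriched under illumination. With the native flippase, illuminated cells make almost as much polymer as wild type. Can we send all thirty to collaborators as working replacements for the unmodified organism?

First retest every allele with the initiating enzyme under native control. Your yield comparison used an efficient flippase, so it cannot show how much harder survival becomes for a weak one, and most winners could fail. Install each at the native flippase locus, retaining its expression signals, while an inducible native copy elsewhere is switched on. Compare colony counts and sizes with and without inducer, alongside native and unmutated controls. Call an allele a replacement only if growth and polymer production persist after you delete that backup.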